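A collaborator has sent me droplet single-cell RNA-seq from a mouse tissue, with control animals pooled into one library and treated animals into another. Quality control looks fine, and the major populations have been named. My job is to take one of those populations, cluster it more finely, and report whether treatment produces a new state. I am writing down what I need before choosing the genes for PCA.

My habit is to omit mitochondrial, ribosomal, sex and dissociation genes, but here anything peculiar to one library will pass for treatment. Cmss1 and Cdk8 can behave that way, and none of those categories catches them. I will omit both, together with Gm42418 and Malat1, after confirming the symbols.

Above all, I must not subset yet, because the other populations are how I find additional offenders. Within each major type, I will contrast the libraries and note genes whose log2 fold change is always above 1 or always below −1. Scattered, unrelated hits get excluded, while a coherent pathway stays.

Then I will take 3,000 variable genes, subtract the exclusions and use the best 2,000, leaving counts untouched. Since the case against these genes is only observational, I will cluster both ways and inspect loadings, markers and library proportions. A believable state should survive and, if the pools mix sexes, contain both. I will distrust the same genes in differential expression, and tell my collaborator that separating treatment from batch firmly requires replicate libraries.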